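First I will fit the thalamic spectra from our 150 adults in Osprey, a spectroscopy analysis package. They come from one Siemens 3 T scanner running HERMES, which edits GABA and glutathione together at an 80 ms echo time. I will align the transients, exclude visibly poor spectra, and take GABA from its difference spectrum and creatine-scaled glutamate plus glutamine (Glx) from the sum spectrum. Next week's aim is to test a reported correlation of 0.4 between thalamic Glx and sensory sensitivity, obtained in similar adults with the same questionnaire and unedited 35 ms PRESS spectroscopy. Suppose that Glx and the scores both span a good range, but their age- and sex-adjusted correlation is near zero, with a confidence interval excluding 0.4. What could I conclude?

With 150 adults, a correlation near zero has a 95% interval of roughly plus or minus 0.16, and modest exclusions would widen it only slightly. Low power is therefore a poor explanation for missing 0.4. Restricted range is also unlikely, and the shared questionnaire and similar population remove two obvious sources of disagreement. However, a wide spread of Glx estimates does not show that the spread reflects true concentration.

Creatine scaling could obscure an association if creatine itself varied with sensory scores. It would need to track Glx rather closely to cancel the effect, and nothing given suggests that, so this is a lesser concern.

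The acquisitions differ more seriously. Glutamate and glutamine are strongly coupled spin systems, whose multiplets change shape and lose signal between 35 and 80 ms. The longer echo adds sensitivity to individual differences in relaxation, while the GABA editing pulses also perturb Glx resonances that contribute to the sum. Osprey can model the expected shapes, but iron-related line broadening in the thalamus makes overlapping signals and baseline harder to separate. Alignment and visual screening cannot establish that the two methods rank people alike.

A constant scaling difference would leave the correlation unchanged, whereas person-specific error would shrink it. If HERMES Glx relates to the scores only through what it shares with PRESS Glx, the expected correlation is about 0.4 times the correlation between methods. For illustration, agreement of 0.3 would give 0.12, and the resulting interval would usually include zero and exclude 0.4 even though the original association was real.

The supportable conclusion is that creatine-scaled Glx from these HERMES sum spectra shows little or no linear association with sensory sensitivity. It would not refute the short-echo finding. I am fairly confident that poor agreement is a material risk, though findings on agreement vary between labs and the size of the risk here is unknown. Calling the result a failed replication would first require showing good agreement between both sequences in the same thalamic voxel in a subset.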